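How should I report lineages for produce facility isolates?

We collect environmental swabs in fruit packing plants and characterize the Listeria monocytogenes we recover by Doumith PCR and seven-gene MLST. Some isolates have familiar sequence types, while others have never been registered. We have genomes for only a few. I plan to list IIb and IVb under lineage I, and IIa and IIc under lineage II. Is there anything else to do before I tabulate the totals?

A serogroup result arises when the PCR amplifies a particular combination of marker genes. The IIb call rests on ORF2819, which is typical of lineage I but also occurs in some lineage III strains. Your conversion assumes that lineages III and IV are absent, and this assay cannot establish that. In fruit packinghouses, lineage III can make up a substantial share of isolates, so your totals could overstate I and understate III. Replicates and controls will look fine because the amplification is correct.

The unregistered sequence types (STs) are where your effort should go.

1. Compare every allele profile with the database. Established STs of known lineage are finished. A new ST matching a member of an established clonal complex at six of seven loci joins that complex and normally has its lineage. An ST two or more loci away from everything known is a singleton and needs a tree.
2. Make a neighbor-joining tree of the singletons with references from lineages I, II, III and IV. Include all four, since an isolate cannot cluster with a lineage you left out. Use core-genome MLST allele differences where you have genomes. For the rest, concatenate and align the seven MLST sequences.
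3. Give each isolate the lineage it clearly clusters with. Sequence its genome if branch support is weak or the loci conflict.
4. Compare that assignment with the PCR. Where they differ, report the tree's lineage and list the PCR pattern separately, without deducing a serotype.
5. Label any IIb singleton still waiting as "PCR serogroup IIb, novel ST, lineage unconfirmed (I or III possible)."

Do not move isolates into lineage III merely because they are new. IIb still usually means lineage I. The evidence for the exception is too limited to supply an error rate, and your own tree will show whether it affects your plants.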